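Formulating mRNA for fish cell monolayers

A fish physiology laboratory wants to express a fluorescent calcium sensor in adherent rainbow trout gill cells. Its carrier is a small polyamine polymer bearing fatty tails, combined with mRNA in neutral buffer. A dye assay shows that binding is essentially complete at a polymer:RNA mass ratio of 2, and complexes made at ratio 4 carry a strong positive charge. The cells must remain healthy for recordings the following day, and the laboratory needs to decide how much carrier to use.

The binding threshold is only a starting point, because an amphiphilic polycation can capture nearly all the RNA at a ratio too low to keep the particles apart. Even a zeta potential above +40 mV does not exclude clumping.

Clumps matter because settling velocity follows v = Δρgd²/(18η), where Δρ is the particle's excess density, g is gravitational acceleration, d is diameter and η is viscosity. Tripling the diameter at equal density makes settling nine times faster. This probably explains why a low ratio can yield more expression and more cell death than one containing far more polymer.

Prepare ratios 4, 8 and 16 at a constant RNA dose. Size each by light scattering after the full complexation period, preferably in culture medium too. Remake any micron-sized preparation near pH 5.4 without altering its composition, and run buffer-only and polymer-only wells alongside. If diameter drops and survival improves, aggregation is a likely cause of the damage.

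Finally, select a dispersed, well-tolerated ratio that gives usable recordings. Evidence for this behavior is narrow, so thresholds must be established in the gill cells themselves.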